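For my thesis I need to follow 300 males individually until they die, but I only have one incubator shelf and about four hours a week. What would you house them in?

Assuming these are Drosophila, I'd use standard narrow vials, one male each, in three 100-place trays. You can flip them without anaesthesia and see deaths at a glance. Trays are roughly 30 cm square, so measure your shelf and stack them with an air gap if necessary.

1. Give each vial 3 to 5 mL of food with your usual preservatives and no live yeast. Keep them at 25°C and about 60% humidity on a 12:12 light cycle.
2. Flip weekly, allowing about 90 minutes. Lone males foul food slowly, but shorten the interval if it shrinks or turns slimy.
3. Score Monday, Wednesday and Friday, about 20 minutes each, rotating trays as you go. Record escapes as censored.
4. Use the remaining time for food and records, and plan for three months.

If the trays won't fit, use cotton-plugged 12 × 75 mm tubes with 1 mL of food, which dries faster. Film-sealed 96-well plates with air holes are smaller still, but condensation in the wells appears to kill flies of some strains. You'd need to plan on changes every two to three days, which would strain your four hours. Activity monitors are worth borrowing if you need precise death times.

Put each male's ID on tape that moves with him, so you only write 300 labels once. Time yourself on 20 vials first, and if you're over budget, run two successive blocks of 150 with all treatments in each.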